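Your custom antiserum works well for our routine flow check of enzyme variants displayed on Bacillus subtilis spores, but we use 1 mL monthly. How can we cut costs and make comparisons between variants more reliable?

Start by titrating the antiserum and shrinking the staining volume, since routine protocols often use much more than they need.

1. Test twofold dilutions from 1:100 to 1:3,200 on your highest-displaying variant and spores with no enzyme. Choose the most dilute that keeps the positive signal near its plateau, because limiting antibody hides differences.
2. Stain about a million spores in 25 to 50 µL in a V-bottom plate. At 1:500 in 50 µL, 100 samples use just 10 µL of serum.
3. Freeze small aliquots and stay with one lot, comparing old and new side by side before switching.
4. Prepare spores identically, and check that they are phase bright and largely free of vegetative cells. Compare three independent preparations per variant.
5. Keep cytometer settings and singlet gates fixed. Subtract the negative control's median fluorescence and normalise to a reference variant included in every run.

For the longer term, I'd add a FLAG or HA tag and use a directly labelled commercial monoclonal. Mutations can change how well a polyclonal serum binds, so weaker staining may not mean less display. A shared tag largely avoids that bias, removes the secondary step and gives you a renewable reagent. Put it at the end away from the coat anchor, and check activity and staining against the serum on a few variants first.

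If recloning isn't worthwhile, titrated serum may remain cheapest. Either way, measure activity per spore too, so you can distinguish a better enzyme from better display.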